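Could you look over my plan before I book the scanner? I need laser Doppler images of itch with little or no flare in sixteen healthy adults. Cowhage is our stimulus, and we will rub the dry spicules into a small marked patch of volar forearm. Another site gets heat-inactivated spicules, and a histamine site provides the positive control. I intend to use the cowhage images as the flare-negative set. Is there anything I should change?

Your plan is sound. Cowhage causes a large flare when its extract is injected, probably because the fluid reaches deeper mechano-insensitive C-fibres. You are applying spicules, which act superficially and normally produce itch with only a small local response, so keep your stimulus.

1. Apply the active spicules, inactive spicules and histamine at separate sites, leaving at least 10 minutes between applications.
2. Scan each site at baseline and at 1.5 and 3.5 minutes. A field of about 4.5 × 4.8 cm from a distance of 30 cm is sufficient.
3. Ask for separate itch and pain scores from 0 to 10 every 10 seconds for 6 minutes.
4. Count the pixels that exceed baseline noise, multiply by the area of one pixel, and report the larger of the two scans.
5. Expect around 1 cm² with cowhage. Set your cutoff using both controls, since a purely local response can run slightly above that.

After the usual short pilot, label the images as planned, reviewing any trial with spreading flare or peak itch below 1.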